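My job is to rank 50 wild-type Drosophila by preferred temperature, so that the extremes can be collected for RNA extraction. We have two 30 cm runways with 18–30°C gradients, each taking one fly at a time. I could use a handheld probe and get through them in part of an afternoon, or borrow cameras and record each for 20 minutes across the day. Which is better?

The second option buys more detail per subject by spreading the subjects over more time. For a ranking, that's a poor trade if the trait moves meanwhile, because the extremes fill up with whoever went first and last.

Recording would take around nine hours, during which flies shift toward warmer choices. My cool set would be rich in morning flies and my warm set in evening ones. I might then mistake daily changes in gene expression for correlates of preference.

I'll use the probe, and should lose little by it. It turns out that a solitary fly settles within about three minutes, and one reading then is about as informative of its preference as waiting 10–20. I'll allow three undisturbed minutes, measure where it sits, and keep changeovers to about ninety seconds. That puts 25 flies through each runway within two mid-afternoon hours.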